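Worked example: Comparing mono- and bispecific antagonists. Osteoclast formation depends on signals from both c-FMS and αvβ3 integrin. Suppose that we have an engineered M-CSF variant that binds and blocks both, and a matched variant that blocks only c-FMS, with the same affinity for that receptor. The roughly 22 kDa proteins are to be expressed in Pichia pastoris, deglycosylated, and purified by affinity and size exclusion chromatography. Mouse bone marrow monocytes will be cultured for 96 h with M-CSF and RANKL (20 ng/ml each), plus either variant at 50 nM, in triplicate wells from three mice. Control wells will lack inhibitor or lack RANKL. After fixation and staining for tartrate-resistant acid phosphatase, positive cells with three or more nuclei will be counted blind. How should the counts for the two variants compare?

Both variants compete with M-CSF for c-FMS, reducing precursor survival and proliferation. The bispecific also interferes with αvβ3, which supports the adhesion, migration and spreading involved in forming multinucleated cells. Binding one receptor may additionally hold it near the other, strengthening blockade.

The preparations could also lower counts through toxicity from yeast components, residual glycosidase, affinity eluent or aggregates. However, size exclusion removes small solutes and most aggregates, and 50 nM of a 22 kDa protein is only about 1.1 µg/ml. A contaminant at a few percent would be present at tens of nanograms per millilitre. Endotoxin or yeast glycans can affect monocytes at low levels, but Pichia makes no endotoxin, and both proteins undergo the same processing. To create a false difference, an active contaminant would have to be substantially enriched in one preparation, which nothing here suggests. Some cell loss is expected from c-FMS blockade itself and would not demonstrate toxicity.

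Washing and fixation could remove cells loosened by integrin blockade, enlarging the apparent effect. That loss would nevertheless follow from the intended activity and act in the same direction. Inspecting wells before fixation would show whether it contributes appreciably.

A further possibility is that c-FMS blockade alone eliminates osteoclasts, leaving no room for a difference. The inhibitor is in roughly hundredfold molar excess over M-CSF dimer, but the native dimer binds bivalently and is a strong competitor for a variant of monomer size. Partial inhibition is therefore more plausible than complete suppression, and the counts themselves would reveal a floor.

The bispecific variant should give fewer TRAP-positive multinucleated cells than the c-FMS-only variant. The expected order is highest without inhibitor, intermediate with the monospecific variant, lower with the bispecific, and essentially zero without RANKL. The size of the gap cannot be calculated from the information given.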